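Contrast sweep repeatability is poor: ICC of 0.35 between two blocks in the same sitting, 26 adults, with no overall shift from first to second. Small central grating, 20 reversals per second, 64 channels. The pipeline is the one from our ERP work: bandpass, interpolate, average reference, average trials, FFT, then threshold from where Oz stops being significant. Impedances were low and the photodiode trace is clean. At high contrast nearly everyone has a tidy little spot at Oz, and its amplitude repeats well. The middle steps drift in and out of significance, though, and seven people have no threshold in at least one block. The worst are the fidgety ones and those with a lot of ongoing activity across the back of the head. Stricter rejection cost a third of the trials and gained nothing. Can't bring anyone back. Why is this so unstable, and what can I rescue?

The instability most likely comes from noise that your average reference leaves at Oz. It barely touches shared posterior activity and can import distant muscle and movement artifacts. The point where Oz stops being significant depends on that noise as much as on vision, and one marginal step can move it a long way. Your 20 Hz response also sits among muscle activity, beta and the alpha harmonic. The repeatable high-contrast amplitude suggests that a good deal can be rescued.

First, go back to your original rejection setting, repair bad channels and re-reference to the mean of Oz, O1, O2, POz and Iz. This approximates a Laplacian, and including Oz only rescales its result. With a spot as compact as yours, it can cancel proportionally more noise than signal, lifting marginal steps into significance even as amplitudes fall. Recompute thresholds at Oz. Never average those five waveforms, which now sum to zero.

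If that isn't enough, use all 64 channels through a spatial filter. I'd try rhythmic entrainment source separation, which finds the weighting that maximises 20 Hz power relative to neighbouring frequencies. Reliable components analysis is a good alternative. Omit interpolated channels and regularise the covariance, since re-referencing reduces its rank. Train each person's filter on high-contrast steps and apply it unchanged to the rest. These filters can manufacture a peak from noise, so use held-out trials, fit each block separately for the reliability test, and check that the same procedure finds nothing at an unstimulated frequency.

You can also estimate threshold from the whole response curve. Average the complex Fourier coefficients at each step, using windows with whole numbers of cycles and weighting trials by the inverse of their noise power at neighbouring frequencies. That tames fidgety trials without discarding them. Then fit a contrast response function that includes the noise floor, and read off the contrast at a fixed fraction of the maximum response. Linear extrapolation to zero against log contrast is better if the curves don't saturate. Bootstrap the trials for confidence intervals.

The gain isn't guaranteed, so compare Oz under both references, then any filtering or curve fit. Look at signal relative to noise, missing thresholds and limits of agreement as well as ICC, because similar healthy adults can give a low ICC despite decent precision. Even repeatable thresholds need not track perceptual ones.

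If thresholds remain unstable, pool both blocks, which would lift 0.35 to only about 0.52, and keep to group conclusions. For individual differences, fall back on suprathreshold amplitude, though it doesn't measure sensitivity.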